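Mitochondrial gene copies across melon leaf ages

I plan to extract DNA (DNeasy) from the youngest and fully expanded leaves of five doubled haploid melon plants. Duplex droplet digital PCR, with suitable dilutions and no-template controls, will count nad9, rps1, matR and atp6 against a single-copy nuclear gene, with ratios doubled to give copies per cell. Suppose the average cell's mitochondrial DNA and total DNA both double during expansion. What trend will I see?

I'll start in the leaf, where each cell ends up with twice as much mitochondrial DNA. That suggests a doubling, but my final number also depends on the nuclear reference, so I need to know where the rest of the new DNA sits.

Melon has an unusually large mitochondrial genome, but most cellular DNA is still nuclear, roughly 900 Mb in a diploid nucleus. If mitochondrial and total DNA both double, the remainder must double too. Could plastids supply that increase? At roughly 156 kb per genome, they would need some six thousand or more extra copies per average cell, which is a lot to add during expansion. They may contribute, but the likelier source is endoreduplication, which is common in cucurbits. Nuclei copy their DNA without dividing, and doubled haploid plants are no exception.

Next I follow the DNA through extraction. Grinding destroys any record of how many cells supplied it. The column might recover nuclear and mitochondrial DNA somewhat differently, but hiding or restoring a twofold change would need a large bias specific to leaf age, which I have no reason to expect. The droplets then count both targets faithfully. If a young cell has M mitochondrial copies and two reference copies, I report M. If an expanded cell has 2M and four, doubling the ratio gives M again. All four genes share that denominator, so their agreement would not expose the problem.

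I therefore expect an approximately flat trend, even though true copies per cell have doubled. The calculation really gives copies per two nuclear genomes and underestimates mature cells about twofold relative to young ones. To recover the increase, I would measure nuclear DNA content by flow cytometry on part of each leaf and multiply each ratio by that sample's mean C-value instead of by two.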